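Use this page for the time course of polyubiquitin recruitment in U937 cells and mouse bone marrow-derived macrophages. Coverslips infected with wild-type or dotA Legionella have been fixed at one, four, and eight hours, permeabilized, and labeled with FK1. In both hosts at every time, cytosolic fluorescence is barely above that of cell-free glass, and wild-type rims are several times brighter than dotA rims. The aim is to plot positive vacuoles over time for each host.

1. Review the controls before choosing a preparation. Ring counts become misleading when FK1 stains cytosolic polyubiquitin so strongly that wild-type vacuoles blend in. That situation calls for breaking the cells gently and staining vacuoles from the postnuclear supernatant. Here the cytosol is nearly as dark as the glass and the strains separate throughout, so use the intact coverslips.
2. Locate vacuoles without the ubiquitin channel. Choosing them by their rings would inflate the positive fraction.
3. Set the threshold from dotA vacuoles. This mutant cannot translocate effectors, so it shows what a vacuole without recruitment looks like.
4. Classify at least 100 vacuoles per replicate for each host and time, keeping acquisition settings identical and unsaturated so that the values are comparable.
5. Plot the percentages as measured, because background is not limiting detection. As a rough guide, these hosts commonly reach 55–80% with wild-type bacteria.
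6. Repeat the first check whenever you change cells. Laboratories do not agree on whether U937 cytosol conceals rings, and the question is still open for Drosophila Kc167.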